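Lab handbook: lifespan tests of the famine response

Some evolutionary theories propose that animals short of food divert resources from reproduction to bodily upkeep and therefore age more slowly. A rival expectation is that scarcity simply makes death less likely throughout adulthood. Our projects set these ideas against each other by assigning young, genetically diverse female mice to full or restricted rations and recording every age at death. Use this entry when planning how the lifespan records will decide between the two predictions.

It is tempting to award a flatter Gompertz slope to the upkeep theory and a lower baseline hazard to its rival. In these mice, however, early restriction can steepen the slope and lower the baseline in one cohort, yet move neither significantly in another kept and fed differently, while roughly halving hazard in both. The winning theory could depend on which cohort you ran.

1. Plan an independent cohort from the outset, and record chow, housing and feeding schedule. Recurrence matters most here, because even a very small P value does not secure it.

2. Present Kaplan–Meier curves and the Cox hazard ratio first. They establish the benefit, although an average over age cannot choose between the theories.

3. Fit h(t) = A exp(bt) to each arm, with t counted from the start of restriction. Plot age-binned log hazards against each fitted line to expose poor fit.

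4. Refit with entry delayed beyond the first 5–10% of deaths. Separately, refit with survivors censored at the age when 90–95% have died. These are sensible checks on whether a few extreme lifespans drive your reading.

5. If the fit is poor or the reading changes, present survival curves and age-specific hazard ratios instead. Otherwise, give A and b with intervals as a description of that cohort, since a stable fit has still not been replicated.

6. Using the same starting age, calculate treated minus control for b and for log A in each cohort. Subtract one cohort's effect from the other's, with standard error √(SE₁² + SE₂²). Comparing P values would not test whether the effects differ.

7. Inspect the intervals for real agreement. Two cohorts can reveal a conflict, though nobody knows how many settle a pattern.

8. Count a recurring split as evidence for a theory under the feeding and housing conditions where it recurs. Until you have one, report longer survival and favour neither theory.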